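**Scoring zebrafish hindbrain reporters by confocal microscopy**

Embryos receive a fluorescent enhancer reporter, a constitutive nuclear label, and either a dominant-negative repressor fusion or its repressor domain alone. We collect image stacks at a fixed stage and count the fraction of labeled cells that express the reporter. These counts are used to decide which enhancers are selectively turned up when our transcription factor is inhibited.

1. **Inject a reporter for an unrelated hindbrain cell type under both effectors.** Fusions can boost unrelated enhancers, so a plain two-group comparison can mislead under the microscope too. Use the same backbone and, ideally, several references. Neither they nor their cell types should be specifically controlled by our factor.
2. **Verify that reference cells are countable.** Enhancerless constructs check leakiness, but are often too quiet to expose a general boost.
3. **Score about four embryos per condition in each of two independent experiments.** Cells from one embryo are not independent replicates.
4. **Divide each reporter's mean positive fraction with the fusion by its mean with the repressor alone.** Look at the counts too, because sparse baselines give erratic ratios.
5. **Divide the candidate's fold change by the reference's.** Accept a significant rise as selective only when this quotient is clearly above 1 in both experiments. Otherwise, log it as indistinguishable from background.

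A background of two- to fourfold is plausible, but evidence across systems is thin. Our references supply the working value.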